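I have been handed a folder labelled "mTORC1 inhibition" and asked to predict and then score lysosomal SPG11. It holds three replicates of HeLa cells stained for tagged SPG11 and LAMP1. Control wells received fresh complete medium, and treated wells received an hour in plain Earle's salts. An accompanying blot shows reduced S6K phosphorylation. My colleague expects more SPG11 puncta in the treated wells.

Is there any reason for me to expect the reverse? There would be if the kinase had been silenced with Torin1 or rapamycin. Those drugs hold mTORC1 on lysosomes and push SPG11 below its fed level, possibly by crowding it out. These wells got only salts, though, and starvation releases mTORC1, so nothing here traps it. My colleague's prediction stands. I will count LAMP1-associated puncta in every cell at a single threshold and divide the starved mean by the fed mean for each replicate, expecting ratios above one.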